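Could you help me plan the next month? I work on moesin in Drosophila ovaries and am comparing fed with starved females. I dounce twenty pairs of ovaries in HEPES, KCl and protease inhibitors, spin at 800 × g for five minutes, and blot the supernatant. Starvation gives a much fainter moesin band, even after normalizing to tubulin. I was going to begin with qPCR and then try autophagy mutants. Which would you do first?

Blot uncleared ovaries, and the pellets you normally throw away, before starting either. Your buffer lacks detergent, so that spin can remove membrane and cortex with moesin attached. If starvation increases the share removed, the band fades without any loss of protein, and tubulin will not correct it.

Begin by boiling fed and starved ovaries directly in SDS sample buffer. Compare equal amounts of tissue, since starvation shrinks ovaries. This answers the abundance question.

Next, dounce matched samples equally thoroughly, reserve some input, and spin as before. Make each pellet up to the volume of its supernatant, boil both in sample buffer, and load equal volumes, without adjusting for protein concentration. Check that the two signals add up to about the input, then calculate pellet/(pellet + supernatant). I cannot predict that share in ovaries, so measure it in several independent preparations.

If the total drops, go ahead with qPCR and the mutants. If only the pelleted share changes, image moesin against a membrane marker, because sedimentation alone does not show where it went.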